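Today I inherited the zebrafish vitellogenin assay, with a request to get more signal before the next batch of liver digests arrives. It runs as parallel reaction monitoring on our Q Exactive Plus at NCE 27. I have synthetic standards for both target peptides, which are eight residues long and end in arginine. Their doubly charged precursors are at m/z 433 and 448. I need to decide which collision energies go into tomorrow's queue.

Converting the present setting would centre my search near CE 21, but that is roughly double what small, doubly charged arginine peptides tend to need here. Their best direct CE is usually 10-12, probably because they break readily and harder collisions consume the fragments I want.

I will therefore queue direct CE 10 first, then 12, 14 and upward, stopping once the summed fragment area has clearly fallen. I should not wait for a hill-shaped curve. If 10 wins, I will record that the instrument goes no lower and the true optimum might.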